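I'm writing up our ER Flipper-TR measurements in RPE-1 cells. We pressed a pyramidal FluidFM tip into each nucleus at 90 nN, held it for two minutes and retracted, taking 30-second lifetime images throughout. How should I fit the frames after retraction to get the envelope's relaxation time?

A quick decay fit would mistake probable fresh stress for slow relaxation. Pyramid withdrawal tends to lift envelope and ER lifetimes above their held values, which slow recovery cannot do.

For each cell and region, subtract the last in-contact lifetime from the first one afterward. If the increase exceeds drift in untouched cells and creep during an equally long hold, report it as a withdrawal response. Measure relaxation with sharpened cylinders, which avoid this rise, load more locally and can uncover actin drug effects that pyramids hide. Evidence is limited, so run a pilot first.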